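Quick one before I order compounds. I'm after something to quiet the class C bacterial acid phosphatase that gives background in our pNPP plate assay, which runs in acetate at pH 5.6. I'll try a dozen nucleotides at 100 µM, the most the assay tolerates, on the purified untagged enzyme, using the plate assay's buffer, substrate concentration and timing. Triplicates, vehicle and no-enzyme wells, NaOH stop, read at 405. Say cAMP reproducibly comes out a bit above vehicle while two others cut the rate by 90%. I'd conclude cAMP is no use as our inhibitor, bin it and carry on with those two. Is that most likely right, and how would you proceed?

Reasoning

The goal is less nitrophenol from the contaminating phosphatase, and the screen measures exactly that, at the working pH, substrate concentration and incubation time. The untagged enzyme removes any tag artefact, the alkaline stop equalises colour development, and nucleotides do not absorb appreciably at 405 nm.

Could cAMP nevertheless be a useful inhibitor in disguise? A small increase might reflect enzyme stabilisation, or a compound accepting phosphate from the enzyme intermediate and speeding its turnover. It might even bind well while doing so. Neither explanation would make it suppress background. Inhibition might emerge at a higher concentration or with less pNPP, but 100 µM is the ceiling and the substrate conditions are already the relevant ones. Discarding it therefore requires no explanation of the increase.

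The two hits deserve slightly more thought. Class C acid phosphatases commonly hydrolyse nucleoside monophosphates, so a nucleotide can lower the signal by competing as a substrate while releasing no colour. It would then gradually be consumed. However, 90% suppression over the actual incubation shows that enough survives at the enzyme level tested. Depletion would matter mainly if real samples contained considerably more nucleotide-degrading activity. The purified enzyme also cannot show whether the hits spare the activity that the plate assay is meant to detect, which is the normal next step in choosing a blocker.

The proposed conclusion is very likely right. Order the panel, drop cAMP if it behaves as described, and carry the two hits forward. Test them once in the complete assay, using the highest-background sample for the full incubation alongside a positive control for the intended signal, and keep whichever removes the most background while preserving that signal.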